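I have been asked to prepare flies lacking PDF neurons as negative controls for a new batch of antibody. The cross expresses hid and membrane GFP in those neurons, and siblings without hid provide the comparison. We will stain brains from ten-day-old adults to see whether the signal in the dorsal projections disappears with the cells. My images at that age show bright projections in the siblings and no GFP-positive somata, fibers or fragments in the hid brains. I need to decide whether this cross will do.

A hasty reading of empty adult brains would get the timing wrong if I took it to mean that the cells had vanished as soon as hid came on. Death and clearance can take days, and the remaining membrane can keep touching nearby cells. If I were asking how a neighbor grew without these neurons, I would need to measure their loss during that growth and choose a driver accordingly.

Here, though, the staining happens in ten-day-old adults, and that is the age at which I have checked the ablation. The antibody encounters only what is in the brain at fixation. Whether the cells disappeared quickly or slowly makes no difference once they and their fragments are gone, so a developmental series or an earlier driver would not change my decision.

I will use this cross. I will fix and stain both genotypes together, image them with identical settings and confirm GFP loss in each ablated brain. Staining that follows the dorsal projections in siblings and disappears after ablation will support the antibody's specificity for those cells.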